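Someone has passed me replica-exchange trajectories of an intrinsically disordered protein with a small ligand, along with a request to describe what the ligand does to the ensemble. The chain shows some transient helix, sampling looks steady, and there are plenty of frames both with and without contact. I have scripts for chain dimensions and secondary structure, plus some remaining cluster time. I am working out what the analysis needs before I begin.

What the ligand does has to be judged against what happens without it, so the cluster time goes to an apo run of comparable length with identical force field, box and temperature ladder. Borrowing the unbound frames would be cheaper, but steady sampling does not make them apo. They can be too large by something like 1 Å, creating compaction where there is none. With little evidence on how this varies between proteins, I must test for the mismatch and see whether it survives independent repeats.

Using unscaled replicas and a 6 Å heavy-atom cutoff, I will report the bound mean Rg minus the apo mean, combining block errors in quadrature. If unbound minus apo rivals the bound–unbound gap, I cannot cite that gap as compaction.

An unchanged mean could still conceal more compact helix. I will compute Sα = Σ(1 − x⁸)/(1 − x¹²), where x is each six-residue window's RMSD from an ideal helix over 0.8 Å, and plot −RT ln P(Rg, Sα). Then I will compare the compact helical population between bound and apo, varying both cutoffs.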